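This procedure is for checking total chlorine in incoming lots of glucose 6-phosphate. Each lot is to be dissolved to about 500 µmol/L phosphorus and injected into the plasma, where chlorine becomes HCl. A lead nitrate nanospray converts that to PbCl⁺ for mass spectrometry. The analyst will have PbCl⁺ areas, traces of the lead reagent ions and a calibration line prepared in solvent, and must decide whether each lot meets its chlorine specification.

Establish the chlorine response in the dissolved product before passing or rejecting a lot.

1. Set the spray to 1 mmol/L lead nitrate and the plasma oxygen to 90 mL/min. Keep both fixed so that responses can be compared.
2. Prepare clean solvent and product solution, each with and without 20 µmol/L added chlorine. Chloramphenicol at 10 µmol/L supplies this amount. Keep the product concentration equal within its pair, so that only the chlorine differs.
3. Inject all four and subtract each unspiked PbCl⁺ area from its spiked partner. This subtraction is essential, because the lot's own chlorine could otherwise make a weakened response look normal.
4. Divide the net response in product by the net response in solvent. This ratio measures how the product affects chlorine detection.
5. Use the solvent line if the ratio lies within the method's tolerance of one. Otherwise dilute and recheck, or use standard addition. Matched standards are also suitable if their own chlorine is accounted for.
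6. Subtract a reagent blank prepared without product. The chlorine in the product itself is what you must report.
7. Record any reagent ion dip as a warning that matrix is reaching the ionization region, but do not use its depth to scale the area. With chloramphenicol in glyphosate at this phosphorus level, the reagent ions lose nearly a third at the apex and the chlorine area only about a tenth. Scaling then reports about 30% more than was added, and a similar excess here could fail a good lot.

That mismatch is known on one instrument and is not established for sugar phosphates, so treat it as something to check for. The spike procedure takes extra injections and has no demonstrated accuracy advantage over scaling, but it measures the response in your own material. Base the lot decision on the blank-corrected result from steps 5 and 6.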